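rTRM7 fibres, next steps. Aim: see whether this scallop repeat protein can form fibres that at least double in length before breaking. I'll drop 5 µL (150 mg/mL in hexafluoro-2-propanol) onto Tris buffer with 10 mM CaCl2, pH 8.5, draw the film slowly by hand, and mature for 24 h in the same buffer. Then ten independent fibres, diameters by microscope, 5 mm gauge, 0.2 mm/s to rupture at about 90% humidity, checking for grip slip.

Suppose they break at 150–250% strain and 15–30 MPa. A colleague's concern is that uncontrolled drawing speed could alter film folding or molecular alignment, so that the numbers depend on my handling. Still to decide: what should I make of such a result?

Let's put the target on the board first. Doubling in length means 100% strain, so a 5 mm gauge must reach 10 mm. Breaking at 150–250% means reaching 12.5–17.5 mm, and even our worst fibre has 2.5 mm to spare.

Now we can take the colleague's concern. Drawing speed could well change folding and alignment, with greater alignment usually raising strength and lowering extensibility. But we are asking whether the protein can form such fibres, and every fibre that passes demonstrates that it can. Handling would have to make the measurement false to overturn that conclusion, whereas here it only changes which fibre we make. All ten independent fibres pass despite whatever variation the hand introduced.

Next we ask what the tensile test assumes. It was developed for materials such as metals and textile filaments, with a defined starting length, a solid cross-section and stable properties during the pull. Our fibre is a hydrated, gathered film, so could straightening masquerade as stretching? To reduce 150% to 100%, we would need 1.25 mm of hidden slack in a 5 mm gauge. That should be obvious on mounting or in the force trace, and grip slip is already being checked. Lengthwise folds could make the area approximate, but that affects stress and leaves strain alone.

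Water content is the other assumption, since water plasticises proteins. Each pull takes roughly 40–60 seconds at high humidity, so large changes during it are unlikely, and drying would generally reduce extensibility.

We should take this result as meeting the aim: rTRM7 can form fibres that more than double in length before breaking. We would report 150–250% breaking strain and a nominal strength of 15–30 MPa for hand-drawn, calcium-buffer-matured fibres, tested at about 90% humidity and 4% strain per second. Controlled drawing would be useful later for optimisation, but this conclusion does not need it.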